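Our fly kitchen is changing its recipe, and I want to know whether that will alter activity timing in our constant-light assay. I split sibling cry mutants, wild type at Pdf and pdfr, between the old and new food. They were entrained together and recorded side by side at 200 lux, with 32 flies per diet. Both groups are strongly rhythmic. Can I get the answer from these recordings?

Yes, compare them directly. A single light level is a problem when cry mutants also lack PDF or its receptor, because their peak can then move by hours with brightness. Your siblings have intact PDF signaling, so that gives you no reason to add intensities. Take each fly's fitted cosine peak on day two and calculate a circular mean for each diet. Wrap the new-minus-old difference as ((difference + 12) mod 24) − 12, and resample flies for a confidence interval. A positive result means later activity on the new food in your assay.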